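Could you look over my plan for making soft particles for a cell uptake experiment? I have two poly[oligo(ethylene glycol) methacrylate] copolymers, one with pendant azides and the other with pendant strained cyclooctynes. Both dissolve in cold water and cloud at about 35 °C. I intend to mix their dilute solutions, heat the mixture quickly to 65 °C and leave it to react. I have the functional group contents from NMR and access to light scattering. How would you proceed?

Go ahead in water as you propose. Heating an aqueous solution becomes unreliable when the links depend on separate small molecules, such as a dithiol and an amine meant to react with pendant acrylates. The collapsing chains probably leave those reagents outside, which is why that chemistry calls for dripping a combined tetrahydrofuran solution into hot water. Your reactive partners are both attached to polymers, and they need no catalyst. Since the two polymers collapse at the same temperature, aggregation brings the partners together.

1. Dissolve each copolymer separately in cold deionized water at about 0.5 mg/mL. Leave out salt, which enlarges the aggregates.
2. Use your NMR values to combine them at one azide per cyclooctyne.
3. Heat promptly to 65 °C and hold, withdrawing samples to find the reaction time you need.
4. Record diameter and scattering intensity while hot, at 15 °C and after reheating.

Once the particles swell in the cold and shrink back on warming, you have nanogels and can purify them for your cells.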